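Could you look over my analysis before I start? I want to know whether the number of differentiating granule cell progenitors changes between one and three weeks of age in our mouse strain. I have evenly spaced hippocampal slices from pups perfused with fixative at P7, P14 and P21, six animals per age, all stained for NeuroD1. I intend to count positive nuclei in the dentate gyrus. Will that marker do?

Your pups were perfused before slicing, so the staining captures cells as they were in vivo, where NeuroD1 does mark differentiating progenitors. The trouble arises with bulk mRNA from cultured slices. There, NeuroD1 can hold steady for two weeks despite a roughly 90% fall in granule cell production, and DCX and Hes5 track untreated tissue better. Your tissue was never cultured, so go ahead. Count blind to age, use the same stereological sampling rules throughout, estimate the total per dentate gyrus, and compare ages with each animal as one replicate.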